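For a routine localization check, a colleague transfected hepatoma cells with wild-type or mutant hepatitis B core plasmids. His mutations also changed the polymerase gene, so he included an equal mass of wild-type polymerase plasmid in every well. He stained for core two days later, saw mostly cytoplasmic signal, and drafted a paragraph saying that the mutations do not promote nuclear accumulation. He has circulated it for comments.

The conclusion is premature, because that much polymerase can hold core in the cytoplasm and mask a nuclear tendency. He should repeat with polymerase below one-fifth of the core plasmid mass, for example 125 ng with 875 ng, and again with empty vector replacing polymerase. The cutoff is approximate, so a cytoplasmic call must survive that second condition. Wild type can also be nuclear early or at low expression. He therefore needs his own baseline, matched for dose, timing and antibody, and a blot showing that the mutants express comparably.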